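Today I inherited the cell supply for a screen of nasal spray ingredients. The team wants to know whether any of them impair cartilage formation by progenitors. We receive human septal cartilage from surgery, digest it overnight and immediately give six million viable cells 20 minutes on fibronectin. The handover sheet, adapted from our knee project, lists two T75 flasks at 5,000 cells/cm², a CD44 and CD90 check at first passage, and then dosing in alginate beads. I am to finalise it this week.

The flask count came from knees, but these cells come from the septum. Roughly a tenth of articular cells attach in this time, whereas about half of septal cells can. That changes both my order and what we can say we are screening, because progenitors at around 1% could account for very little of such a large fraction.

1. I will resize the culture first. Six million × 0.55 gives 3.3 million attached cells, and a range of 35–70% gives 2.1–4.2 million. The upper end divided by 5,000 cells/cm² is 840 cm², so I will order twelve T75 flasks, with extras for controls.
2. For each donor, I will pool and count the supernatant and washes, then subtract from the input. Microscope counts will help show whether handling losses have exaggerated the yield. Staining for CD49e is no shortcut, as it does not predict binding.
3. I will grow the unattached cells and an unsorted portion alongside, keeping passages matched. I expect similar overall growth.
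4. I will stain fresh cells as well as passaged ones. CD44 and CD90 climb in culture with or without selection, so the sheet's check would probably pass all three populations.
5. Before any dosing, I will compare glycosaminoglycan content and matrix staining after 21 days in alginate. Attached cells have no proven edge over unsorted cells here. I will add collagens I and II and differentiation towards bone, fat and cartilage, since reports disagree about collagen and about what unattached cells can become.
6. I will ask the team whether cartilage-forming cells would answer their question. If so, unsorted digest is a sensible supply. If they really need progenitors, we must clone at low density and confirm sustained proliferation.

These expectations rest on little evidence, and other groups' results are mixed. I will revise the yield from our first digests and repeat the comparison across several donors before fixing the procedure.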